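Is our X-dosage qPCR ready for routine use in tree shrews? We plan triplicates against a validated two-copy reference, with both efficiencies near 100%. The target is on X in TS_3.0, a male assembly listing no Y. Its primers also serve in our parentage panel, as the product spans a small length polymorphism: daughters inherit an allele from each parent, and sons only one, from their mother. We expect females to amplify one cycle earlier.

Unequal efficiency would distort the ratio, but yours are matched. The design does resemble a risky one, in which a locus is trusted because of its position in an assembly that leaves a donor chromosome unnamed. Sequence from that chromosome can acquire another's label, and parts of this X are apparently Y, giving females zero copies where two are expected.

For that to mislead you, the label would have to be wrong at your amplicon, and its inheritance shows otherwise. A Y product could not pass from mothers to their offspring, and a pseudoautosomal one would give sons a paternal allele. Your target is X-specific. Run the plates as planned, expecting the normalised female Ct about one cycle earlier.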